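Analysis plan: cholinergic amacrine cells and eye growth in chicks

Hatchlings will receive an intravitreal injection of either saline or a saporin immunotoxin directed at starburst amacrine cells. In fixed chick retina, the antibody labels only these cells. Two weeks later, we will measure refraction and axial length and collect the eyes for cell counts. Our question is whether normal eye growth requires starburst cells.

Histology will cover every retinal layer before we interpret growth. Killing depends on uptake and vulnerability in life, which fixed-tissue staining cannot reveal. A starburst immunotoxin can remove horizontal cells as thoroughly as its target while leaving most ganglion cells and normal-looking photoreceptors.

1. We will establish in control chicks which cells calretinin and calbindin label, choosing markers that cover horizontal cells.
2. Vertical sections at matched eccentricity will be stained with these markers, ChAT and a ganglion cell marker. DAPI will provide retinal thickness.
3. Each class will be counted separately per millimeter, with horizontal cells identified along the outer edge of the inner nuclear layer.
4. Loss will be calculated as 1 − (treated density / control density), with birds as replicates, and compared with starburst loss. Nonsignificance will not be taken as sparing.
5. Unexpected losses will be checked with another marker.

Evidence for this collateral damage is narrow and may not extend to chicks. If another class is substantially depleted, we will attribute growth changes to the treatment and report the starburst contribution as unresolved.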